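Dear colleague,

Rules modelled on the best examples tend to exclude real but atypical ones. Cells engineered to make the repressor CRY1 may hold less of it overall, possibly through feedback, yet silence its targets better. Select for abundance and you lose functioning clones.

Similarly, prion protein digested on steel may lack its usual drop in size, perhaps because the surface shields it. Require that drop and you miss infectious residue. This brings me to your schedule.

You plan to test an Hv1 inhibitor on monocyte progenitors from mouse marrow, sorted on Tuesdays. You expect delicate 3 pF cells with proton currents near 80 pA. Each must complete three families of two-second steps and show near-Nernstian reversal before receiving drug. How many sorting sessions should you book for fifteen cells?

Your entrance test could treat weak cells as those rules treat low-protein clones and unshifted bands, costing weeks and leaving an unrepresentative fifteen. Tumor monocytic suppressor cells with comparable currents give unreliable reversals, because leak swamps their tails. Unlike the blots, the test may also damage the specimen, as long steps seem poorly tolerated.

I only suspect this of progenitors, so book two pilot sessions. Use two-second ramps from −60 to +150 mV, subtracting each sweep's leak as fitted between −60 and −30 mV, and read near +145 mV. Replace the reversal requirement with reversible suppression by bath acidification, and confirm with the blocker ClGBI at 200 µM, last. Book the remaining sessions from that yield.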